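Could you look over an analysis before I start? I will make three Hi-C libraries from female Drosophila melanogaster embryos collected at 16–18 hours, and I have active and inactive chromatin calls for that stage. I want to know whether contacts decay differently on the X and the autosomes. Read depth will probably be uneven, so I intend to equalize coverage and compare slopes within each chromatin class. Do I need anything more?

Your plan is sufficient. Comparisons between the fly X and autosomes need extra care when the X is single, as in late male embryos. There it decays more slowly even at matched coverage, and because it is both unpaired and dosage compensated, the slope cannot tell you which property is responsible.

Your embryos are female. Their two Xs pair as the autosomes do, and they do not undergo male dosage compensation. Neither explanation for the male shift applies, so you need no pairing control, polymer simulation or perturbation.

1. Downsample the raw reads until coverage is equal across the libraries and chromosomes you are comparing. This deals with the uneven depth.
2. Bin the contacts at 25 kb. Balance each chromosome separately, with its first two diagonals left out.
3. Assign bins to your active and inactive classes. Keep this part of your design, because active chromatin decays more slowly, and chromosomes with different proportions of it could have different overall slopes.
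4. Within each class, collect the bin pairs at each separation s and take their median signal P.
5. Fit log P = a + b log s over 50–375 kb, giving one value of b per chromosome, class and library.
6. Compare active X with active autosomal chromatin, and inactive X with inactive autosomal chromatin. Judge the differences against the spread among your three libraries.

You should expect the female X to look much like the autosomes. Go ahead with the three libraries as designed, and report the coverage-matched slopes for each class as your answer.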